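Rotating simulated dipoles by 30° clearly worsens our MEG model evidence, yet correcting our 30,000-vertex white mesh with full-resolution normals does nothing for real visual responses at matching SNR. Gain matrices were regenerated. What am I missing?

Most likely, your correction is too small to detect. On a white mesh that size, full-resolution normals differ from decimated ones by only about 10°, while MEG needs roughly 15° even at good SNR. Local patch averaging changes them similarly little, and both still describe one boundary, which cortical columns need not cross perpendicularly.

First, measure the angle between old and new normals in the active region. If it is only 5 to 10°, your 30° test overstated the expected gain. Simulate rotations in 7° steps to find your own threshold, where log evidence drops by 3.

Then try link vectors joining corresponding white and pial vertices, keeping the same vertices in both surfaces when decimating. These differ from white normals by about 25° and can fit better, though that isn't guaranteed. Regenerate the gain matrices and look for a log evidence increase above 3. Keep source positions, priors and data projections identical so the evidence is comparable.

If that fails, coregistration error, head movement or incorrect source extent may mask the improvement, since matching SNR reproduces none of these. Repeat the simulation with extended patches, real baseline noise and 2 to 5 mm and a few degrees of misregistration, then compare your actual orientation sets.

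Finally, rotate the dipoles by 10 to 60° in the real inversion, in several directions. If evidence changes clearly, the data are sensitive to orientation and better estimates are worth pursuing. If it stays flat, other errors dominate, so keep your current normals and work on SNR and coregistration.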